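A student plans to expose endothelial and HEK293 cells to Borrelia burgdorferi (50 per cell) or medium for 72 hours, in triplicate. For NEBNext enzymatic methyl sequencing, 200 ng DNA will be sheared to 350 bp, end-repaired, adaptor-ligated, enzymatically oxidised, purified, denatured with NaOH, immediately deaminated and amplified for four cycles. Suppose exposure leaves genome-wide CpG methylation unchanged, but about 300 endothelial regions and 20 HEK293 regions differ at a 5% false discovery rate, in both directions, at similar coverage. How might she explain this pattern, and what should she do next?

A genome-wide average covers roughly 28 million CpGs, so gains and losses in a few hundred regions would barely move it. Could uneven enzymatic conversion create the differences? That would tend to shift whole libraries in one direction, whereas these changes are local, run both ways and occur at similar coverage. Endothelium, which Borrelia interacts with during infection, is also plausibly more responsive than HEK293 cells, which express little of the lipoprotein sensor TLR2.

The likely explanation is a locus-specific response that depends on cell type. She should map the regions to promoters and enhancers, test for pathway enrichment, confirm leading regions in fresh exposures and measure expression of the associated genes.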